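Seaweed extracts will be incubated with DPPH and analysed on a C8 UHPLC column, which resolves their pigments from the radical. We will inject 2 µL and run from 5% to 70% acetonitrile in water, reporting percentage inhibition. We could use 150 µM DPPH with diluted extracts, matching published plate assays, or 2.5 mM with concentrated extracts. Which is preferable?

Pigment interference would be the obvious concern, but your column deals with it. My concern is that an easily altered molecule is processed before it is measured, which allows side reactions to pass for the intended one. In making lysophosphatidic acid with venom enzyme, some product can lose its phosphate, probably to a contaminant, so substrate consumption overstates yield. Here radical consumed during separation would overstate the seaweed's activity, especially when little is supplied.

I favour 2.5 mM. On conventional C18, water-rich gradients reduce DPPH and can eliminate its peak at 1 mM. I suspect the same on C8, but the threshold of about 2 mM comes from one system and may not transfer. Inject DPPH alone at 0.5–3 mM using your gradient and 2 µL volume. Plot the radical/DPPH-H area ratio, reading 517 and 330 nm respectively, and adopt 2.5 mM only if it lies on a plateau without detector saturation.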